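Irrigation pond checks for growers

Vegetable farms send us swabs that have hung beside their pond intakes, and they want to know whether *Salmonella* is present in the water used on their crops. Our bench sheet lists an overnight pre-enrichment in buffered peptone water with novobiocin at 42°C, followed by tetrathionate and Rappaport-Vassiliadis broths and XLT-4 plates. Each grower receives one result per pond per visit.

Never issue a negative report on the broths alone. Both can miss surface-water *Salmonella* that would grow from the pre-enrichment, giving a grower false reassurance. Work at BSL-2.

1. Save the pre-enrichment after inoculating the broths, because it may be your only source of an isolate.
2. Streak a loopful onto XLT-4 immediately. This gives cells a path to the agar that avoids both broths.
3. Plate the broths as usual, since the direct streak is only a supplement.
4. Hold plates at 37°C and examine them at 24 and 48 hours. Purify up to three suspects and verify by PCR or agglutination to exclude lookalikes.
5. Report a detection if any plate gives a verified isolate. Write "not detected" only once the direct streak and both broths have come up empty.
6. Log which routes worked, because broth recovery can sag for months and make a pond seem to have cleared.

The benefit in ponds is inferred from limited creek evidence. Measure it each month as the fraction of positive swabs found only by the direct streak.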